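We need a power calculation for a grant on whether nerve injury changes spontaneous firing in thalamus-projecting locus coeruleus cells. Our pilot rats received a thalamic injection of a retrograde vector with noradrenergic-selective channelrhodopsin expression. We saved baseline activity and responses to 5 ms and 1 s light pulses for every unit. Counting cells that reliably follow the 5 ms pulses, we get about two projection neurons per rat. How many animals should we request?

Recount your projection neurons before budgeting. Retrograde labelling often produces photocurrents too small to fire these slowly charging cells within 5 ms, so your rule probably misses a third to a half of light-excited units. It protects against indirect excitation, which seems unlikely when the stimulated cells are noradrenergic and tend to inhibit those around them.

First, confirm that opsin appears only in dopamine β-hydroxylase-positive neurons. Next, pair each unit's spike count during every 1 s pulse with its count in the previous second. Accept consistent increases at p < 0.01 on a paired permutation test, provided evoked and spontaneous waveforms agree, whatever the latency.

Then re-estimate yield and firing-rate variance from the enlarged set. Your two cells per rat might become three or four, with less bias towards strong expression. Use those estimates in a power calculation that allows for clustering within rats, since animal numbers will not fall in proportion to yield.

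The expected gain rests on limited evidence, and labs disagree, so budget from your own recount and validate some slow responders by collision testing from the thalamus.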